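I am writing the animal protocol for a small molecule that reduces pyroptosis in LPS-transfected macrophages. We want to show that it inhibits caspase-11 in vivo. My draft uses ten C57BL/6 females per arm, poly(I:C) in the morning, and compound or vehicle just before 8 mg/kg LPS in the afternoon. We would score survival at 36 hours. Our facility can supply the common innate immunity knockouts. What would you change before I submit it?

Change the challenge dose first. Poly(I:C) induces caspase-11 without TLR4, but death after a moderate LPS dose can still need both proteins. At 8 mg/kg, a molecule that only blocks TLR4 could give exactly the rescue you hope for.

1. Give 10 mg/kg poly(I:C) intraperitoneally, followed seven hours later by ultrapure *E. coli* O111:B4 LPS by the same route. Dilute it in PBS. The insulin in Opti-MEM makes tiny doses lethal through hypoglycemic shock that needs TLR4 and complement.

2. Using your own LPS lot, try doses around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. The evidence for that figure is thin, and it may move with colony and lot.

3. Adopt the lowest dose at which the *Tlr4*−/− mice reliably reach humane endpoints, and check that the *Casp11*−/− mice keep an advantage. It will probably look modest, but reducing the dose to enlarge it risks making TLR4 necessary again. If you cannot satisfy both conditions, survival will not isolate caspase-11 in your animals.

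4. Extend observation past 48 hours and record body temperature. Wild-type mice succumb in about a day, whereas *Tlr4*−/− mice can take two, so your 36-hour cutoff could count a delay as a rescue.

5. Enlarge the groups. Expect roughly 20–30% survival even with caspase-11 deleted, and treat concurrent knockouts as the ceiling for a selective drug. Distinguishing 25% from zero with 80% power needs about 25–30 mice per arm. Use your pilot times to size a log-rank comparison.

6. Run compound against vehicle in *Tlr4*−/− and wild-type mice, with an inactive analog if you have one. Protection in the knockouts is the key result, because TLR4 still speeds death at this dose.

7. Add binding or enzyme assays, since a downstream target such as gasdermin D could explain the same protection.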